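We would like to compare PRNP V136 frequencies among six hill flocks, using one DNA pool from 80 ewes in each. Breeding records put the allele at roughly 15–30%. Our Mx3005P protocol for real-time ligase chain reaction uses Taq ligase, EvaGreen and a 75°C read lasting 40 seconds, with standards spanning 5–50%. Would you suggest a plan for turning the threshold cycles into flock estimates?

You can use the protocol as written. Read time needs attention when V136 is scarce, around 1% or less, and its signal approaches that of wild-type DNA. In that range, a 40-second hold is costly, because background comes up about two cycles earlier than with 30 seconds and the lowest measurable frequency roughly triples.

Your flocks should be at 15–30%, which is far above that range. Their reactions will cross the threshold well before background does, and the longer hold does not change efficiency. A 40-second read is adequate here, and changing it would mean remeasuring your limits for sensitivity you don't need.

Combine equal amounts of DNA from each ewe, and run the pools in replicate beside the 5–50% standards, your normal negative controls and a known genomic mixture for accuracy. Fit the standards to Ct = a + b × log10(frequency). Then convert each pool's mean Ct using frequency = 10^((Ct − a)/b), and compare the six flocks on those estimates.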